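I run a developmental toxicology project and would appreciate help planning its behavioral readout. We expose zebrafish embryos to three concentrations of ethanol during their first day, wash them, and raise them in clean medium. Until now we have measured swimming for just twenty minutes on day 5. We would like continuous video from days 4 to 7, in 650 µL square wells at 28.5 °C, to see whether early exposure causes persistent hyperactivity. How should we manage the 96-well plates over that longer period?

Because dosing is already finished, you can seal the plates for the entire run. People hesitate over oxygen, but experience at these ages indicates no evident harm. An unsealed well becomes steadily saltier, and replacing its water both jolts the concentration back and disturbs the fish. Activity reportedly holds up better under film, although the gain has not been measured and salinity is only a suspected cause.

On the evening of day 4, distribute all exposure groups across each plate, one larva per well, with medium reaching the rim. Blot the rims and smooth optical qPCR film from one side to the other, securing it around each well. Some wells will trap air, which can interfere with movement detection. Mark these for exclusion, and use a practice plate to judge how many additional larvae you need.

Calibrate movement detection with the film in place, under both day and night lighting. Do not feed or change medium. On day 7, examine the fish and remove any newly bubbled or leaking wells from the dataset.

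Unexposed fish should still show strong daytime swimming at the end. If they do not, review their health, the temperature, and the seal, then run siblings sealed and open side by side.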